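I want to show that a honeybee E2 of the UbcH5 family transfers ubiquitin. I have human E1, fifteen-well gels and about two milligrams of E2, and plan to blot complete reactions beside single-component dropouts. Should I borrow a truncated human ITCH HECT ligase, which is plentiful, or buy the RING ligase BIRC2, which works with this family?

Ask what each would let you infer from removing an entire protein. When the control lacks the agent altogether, incidental effects of supplying it get counted as its specific function. Fly geneticists face this with silencing hairpins: even one with no target can activate the energy sensor AMPK in neurons, possibly by occupying the silencing machinery, so hairpin-free controls wrongly implicate the chosen gene.

Your E2 is the hairpin, and carrying ubiquitin is the function you might overcredit. A HECT ligase has its own catalytic cysteine, and one, truncated HUWE1, can generate a smear with an E2 variant incapable of being charged. The evidence is narrow and ITCH may differ, but you would risk a false positive. A RING ligase depends on the E2's chemistry, so choose BIRC2.

Because losing a smear on E2 omission does not in itself demonstrate transfer, support the claim directly. Incubate E2 with E1, ubiquitin and Mg-ATP for up to ten minutes, and look on a nonreducing gel for an 8.5 kDa shift that reduction reverses. Then compare equal concentrations of wild type and a folded, unchargeable active-site mutant with BIRC2. Use alanine, since serine can still accept ubiquitin. Only the wild type should give the smear.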